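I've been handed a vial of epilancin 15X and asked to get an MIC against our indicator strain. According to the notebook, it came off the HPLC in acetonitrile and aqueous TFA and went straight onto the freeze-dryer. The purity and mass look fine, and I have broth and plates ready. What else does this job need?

That history means I have the trifluoroacetate salt, since drying only removes free acid. I'm tempted just to add water, because so little trifluoroacetate shouldn't bother the cells. But it matters to the peptide, and my MIC could come out much too high. I'll swap it for chloride by dissolving in 2 mM HCl, freezing and lyophilizing overnight, three times at least. Only afterward will I add sterile water and measure the concentration. The size of the effect is uncertain, so I'll also test some untreated peptide at matched molarity.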